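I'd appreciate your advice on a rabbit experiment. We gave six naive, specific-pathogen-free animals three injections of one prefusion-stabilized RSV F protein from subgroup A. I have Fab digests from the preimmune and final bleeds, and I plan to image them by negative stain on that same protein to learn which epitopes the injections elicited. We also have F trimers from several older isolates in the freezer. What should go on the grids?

These maps arise from Fabs that stay attached to antigen through size exclusion and staining. Antibodies recalled from exposure to an older strain can bind the vaccine too weakly to last, which is when older antigens help. Your rabbits started naive and saw only one F protein, so use that protein alone.

Complex each bleed with it separately, purify, and stain promptly with equal delays. Classify the particles and report the sites that appear in the final bleed, calling the others undetected. The older trimers can stay in the freezer.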